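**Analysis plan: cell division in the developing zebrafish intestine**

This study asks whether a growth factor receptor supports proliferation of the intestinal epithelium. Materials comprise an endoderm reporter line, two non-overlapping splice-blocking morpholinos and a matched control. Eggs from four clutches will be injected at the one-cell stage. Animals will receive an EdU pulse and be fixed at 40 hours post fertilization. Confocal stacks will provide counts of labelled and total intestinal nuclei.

**Delivery.** The analysis requires the oligo to be active when EdU is incorporated. Egg injection becomes unreliable for assays at about 6–8 days, by which time its effect has largely gone. At that age, immersion in 20 µM morpholino can partially suppress targets in pinocytic mid-intestinal enterocytes. This study ends at 40 hours, while injected oligo remains active and before the gut is open to the water. Standard injection will therefore be used.

**Steps.**

1. A pilot titration will identify the lowest dose of each oligo that substantially disrupts splicing without widespread cell death, oedema or delay. Controls will receive the same amount.
2. Each clutch will be divided randomly among the two targeting oligos, the control oligo and an uninjected group. Deaths and exclusions will be recorded by group.
3. Siblings collected at 40 hours will be tested by RT-PCR across the targeted junctions. Altered products will be sequenced to establish whether they should disrupt the protein.
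4. Developmental stage will be checked by morphology, because general delay could alter proliferation independently of the receptor.
5. An observer unaware of treatment will count EdU-positive and total nuclei in reporter-positive gut between fixed landmarks. The labelling index is the positive count divided by the total.
6. Counts will be fitted by binomial regression allowing for overdispersion, with treatment and clutch as factors and one observation per embryo. Each targeting oligo will be compared with the control, and effects will be reported with 95% confidence intervals.

**Interpretation.** A lower index with both oligos, together with verified mis-splicing and normal staging, will support a role in early intestinal proliferation, subject to confirmation by rescue or a mutant. An unchanged index will be interpreted in light of the remaining normal transcript and any maternal contribution. Conclusions will apply to the embryonic stage sampled.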